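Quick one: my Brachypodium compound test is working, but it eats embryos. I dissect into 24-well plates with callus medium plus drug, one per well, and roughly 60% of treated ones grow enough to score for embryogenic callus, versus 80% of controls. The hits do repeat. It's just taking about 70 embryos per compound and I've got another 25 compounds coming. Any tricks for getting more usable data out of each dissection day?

I'd screen in two stages, since the biggest saving is in dropping inactive compounds early. Start with 24 embryos per compound, giving about 14 scorable, then run your full 70 only on the promising ones. If five go forward, that's 950 embryos instead of 1,750, before controls. The first pass will only catch large effects, so advance borderline results too. Subsample your existing data to see whether 24 would have found your known hits, and use 36 if not.

Run several compounds each day against one shared set of 36 to 48 solvent controls, with a known hit alongside. Keep the solvent concentration equal, and spread embryos from each spike across treatments, and treatments across plates.

Your 80% in controls is respectable, so there's less to gain from technique. Stick to small, translucent embryos of a consistent size, around 0.3 to 0.7 mm, and replace nicked ones immediately. You could also give them two or three days on drug-free callus medium and transfer only those that swell, but skip that if you care about the very start of induction.

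The drop to 60% is probably the compounds themselves, which makes those wells data too. Record every embryo as no growth, non-embryogenic or embryogenic, and report both the fraction growing and the fraction of growers that are embryogenic. Where growth is badly hit, retest at a threefold lower dose before adding embryos. Photograph the wells on a fixed day as well, because embryogenic area can tell you more than a yes or no score.

If dissection still limits you, bulk up embryogenic callus and distribute matched pieces from each callus across treatments. That gives many wells per embryo, but tests maintenance of embryogenic growth, so check that your known hits show up and confirm new ones on fresh embryos.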